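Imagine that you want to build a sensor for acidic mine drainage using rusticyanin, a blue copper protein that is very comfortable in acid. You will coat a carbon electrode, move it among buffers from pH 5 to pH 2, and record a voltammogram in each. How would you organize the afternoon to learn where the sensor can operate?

Save pH 2 for last, because surviving acid in solution doesn't guarantee a wave. The protein AcoP stays folded at pH 2.8, yet its graphite signal is mostly gone at 3.5. There are hints, no more, that going back to 4.8 doesn't revive it. For rusticyanin on your carbon, you have to check. Get a steady wave, step down, come back and keep rescanning, alongside a control transferred at unchanging pH. Reuse the film if they match. Otherwise, descend gradually with fresh films and operate where the wave lasts.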